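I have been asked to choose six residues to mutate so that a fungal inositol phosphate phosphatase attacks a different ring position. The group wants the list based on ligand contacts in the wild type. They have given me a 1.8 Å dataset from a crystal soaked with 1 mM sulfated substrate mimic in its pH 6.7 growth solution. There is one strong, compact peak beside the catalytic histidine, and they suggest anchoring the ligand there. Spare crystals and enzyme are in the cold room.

I should find the pH at which this mimic inhibits best and obtain a complex there before naming any residues. That single peak could be free phosphate or sulfate. If I hang a whole ring on it, all six mutations will rest on contacts I have guessed.

A millimolar soak sounds generous, but a shift of two or three pH units can cost such a compound around a hundredfold in potency, even while real substrate still binds. Perhaps neighboring carboxylates must take up protons because the sulfates will not.

First I need IC50 curves at one substrate concentration, [S], starting at pH 6.7 and continuing well beyond the activity optimum. With Km at each pH, competitive inhibition gives Ki = IC50/(1 + [S]/Km). For a soak at concentration [L], I can hope for occupancy of [L]/([L] + Ki) at best, since salts and packing may interfere.

I will keep growing crystals as before and move them to the strongest-binding pH they survive. The soak must be freshly made, with around half-molar buffer so that neither carryover nor ligand moves the pH, and with nearly as much mimic as will dissolve. I will try twenty minutes. The cryoprotectant gets identical pH, buffer and mimic, or I risk washing the ligand out. Damaged crystals would call for briefer soaks or gradual transfers.

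Then I want an omit map covering the complete molecule, with the axial group fixing its orientation. If I see nothing, I will return to pH before attempting cocrystallization. Only a convincing ring lets me rank contacts.

I cannot assume this behavior is general, because the supporting evidence is slim. If my assays show tight binding in the growth solution already, I will leave the pH alone and examine access to the site.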